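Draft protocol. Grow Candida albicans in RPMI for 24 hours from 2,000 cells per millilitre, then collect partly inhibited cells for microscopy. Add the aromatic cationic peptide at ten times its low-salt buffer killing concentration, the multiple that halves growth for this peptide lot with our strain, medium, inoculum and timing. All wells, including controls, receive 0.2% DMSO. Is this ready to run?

Comments. DMSO could affect the cells, but the controls receive the same amount.

A multiplier invites the question of whose behaviour it describes, since one imported from another class biases predictions toward that class. Human serum, for instance, leads people to overestimate the transporter ABCA1's share of cholesterol export into mouse serum. Among peptides, a factor suited to a salt-sensitive analogue can stop growth when used for a tolerant one, whose sublethal dose may lie below its buffer killing concentration.

That error requires a transfer between peptides or conditions, and there is none here. The multiple belongs to this lot in this assay, so it already includes any effect of salt. Go ahead.

1. Seed RPMI at 2,000 cells per millilitre.
2. Add peptide at the stated tenfold dose, keeping DMSO at 0.2% throughout.
3. Incubate for 24 hours, then collect and image the cells.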